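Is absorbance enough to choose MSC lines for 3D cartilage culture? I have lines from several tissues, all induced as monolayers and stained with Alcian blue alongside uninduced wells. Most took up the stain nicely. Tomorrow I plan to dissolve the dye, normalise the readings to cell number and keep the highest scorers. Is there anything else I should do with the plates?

**Best answer:** Photograph them first, because dissolving the dye destroys what you most need to know: its location. Lines that fail in 3D can stain strongly inside their cells, and normalising cannot distinguish that from matrix. Pair brightfield with phase contrast, and ask whether the blue stops at cell outlines or continues across the gaps. Credit only the blue outside cells, keeping lines that consistently show more of it than their uninduced wells. This flags false positives but is unproven for fine ranking, so verify your picks in 3D.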